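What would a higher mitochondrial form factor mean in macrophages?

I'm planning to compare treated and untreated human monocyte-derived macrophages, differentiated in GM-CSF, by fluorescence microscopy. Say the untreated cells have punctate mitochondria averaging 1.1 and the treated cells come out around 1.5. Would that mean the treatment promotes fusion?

Best answer: On its own, it would mean that the mitochondria became less circular. Your controls are almost circles, which score the minimum of 1. You could reach about 1.5 with a short rod, a dot carrying a small bud, or neighbors blurred together.

Get lengths and areas from your images and compare them with same-day controls. Then look through the top scorers blind to treatment. Smooth, longer tubules support elongation, whereas little budded objects amid smaller pieces support fission. Write "reduced circularity," and go further only if those two checks agree.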